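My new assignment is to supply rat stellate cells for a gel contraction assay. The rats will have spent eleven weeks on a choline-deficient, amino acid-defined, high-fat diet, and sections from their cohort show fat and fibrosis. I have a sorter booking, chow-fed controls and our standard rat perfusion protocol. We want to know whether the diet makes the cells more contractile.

The natural first move is to run the standard protocol with freshly filtered buffers and save antibiotics for the culture medium. But in mice this diet can give persistently contaminated preparations, probably because gut bacteria are already in the liver. Filtering cannot reach those, and they would go untreated throughout the isolation. I do not know whether rats behave alike, so I will pilot the mouse conditions.

1. Above all, I will supplement the digestion, wash, gradient, staining and sorting buffers with penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. The opening EGTA perfusion stays plain. The medium gets antibiotics as well, and controls get identical exposure because effects on contraction are unknown.
2. Fibrotic tissue needs stronger digestion, so I will start with 375 U/mL collagenase I and 2 U/mL dispase. A mouse takes 50 mL at 6 mL/min, which I must scale up. I will then incubate the minced liver for 25 minutes at 37°C.
3. I will spin at 600 g for 15 minutes, discard the floating fat and wash in PBS before the Nycodenz gradient, since Gey's solution can cost cells.
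4. I will look for swollen, droplet-laden cells that glow green at 488 nm excitation as well as blue at 405 nm, gating against chow. Assuming that all diseased cells lose droplets would make me overlook them.
5. Because they break easily, I will use a 100 µm nozzle at 25 psi. With 561 nm side scatter on a linear scale, I will try medium scatter first and check microscopically for distinct droplets, rejecting opaque, diffusely bright cells.
6. I will finish that day, count by hand and co-stain for desmin, CD45 and F4/80, as these apparent stellate cells share features with macrophages.
7. I will examine diet, chow and buffer-only wells daily. If only the diet wells grow bacteria, I will follow up with liver 16S qPCR.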